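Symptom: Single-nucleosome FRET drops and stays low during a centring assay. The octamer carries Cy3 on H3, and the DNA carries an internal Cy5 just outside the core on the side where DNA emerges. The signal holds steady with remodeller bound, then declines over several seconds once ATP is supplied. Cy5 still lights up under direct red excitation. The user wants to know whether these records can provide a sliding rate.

Yes, analyse them normally. Dye-induced failed attempts are a concern when an internal label is dragged into the core from the entry side. Findings on that vary, so check such constructs against unlabelled ones by gel. Here Cy5 moves outward, binding has left the signal steady, and the acceptor has not bleached. Within one octamer labelling class, time each decline between fixed upper and lower FRET thresholds, omitting blinks. Report the reciprocal of the mean crossing time as an apparent sliding rate, and keep the construct as it is.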